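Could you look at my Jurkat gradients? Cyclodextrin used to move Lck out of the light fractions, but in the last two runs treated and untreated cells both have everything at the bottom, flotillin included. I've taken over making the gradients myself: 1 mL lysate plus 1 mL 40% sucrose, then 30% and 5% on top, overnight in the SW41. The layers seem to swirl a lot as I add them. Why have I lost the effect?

Your bottom layer is too light. Mixing equal volumes of lysate and 40% sucrose gives 20%, so the 30% sinks through it, which explains the swirling. Without a proper gradient, flotillin and Lck can't band in the light fractions, and any cyclodextrin effect is hidden. The protocol probably meant 40% final.

Mix 1 mL lysate thoroughly with 1 mL of 80% sucrose in detergent-free buffer. The stock needs warming to dissolve, so chill it afterwards and pipette it with a cut tip. Overlay with 6 mL of 30% and about 3.5 mL of 5%, running each slowly down the wall and filling to within 2 to 3 mm of the rim. You should see sharp interfaces. Spin at about 39,000 rpm for 16 to 18 hours at 4°C with minimal braking, then take 1 mL fractions from the top.

In untreated cells, look for a faint cloudy band at the 5%/30% interface, around fractions 3 to 5. It should contain flotillin and some Lck, while transferrin receptor stays at the bottom. Only judge the treatment once that control works.

If the layers are sharp but flotillin still won't float, check that the lysate stays ice cold throughout, then try more cells or 0.5% Triton, since warmth and excess detergent both dissolve these membranes.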